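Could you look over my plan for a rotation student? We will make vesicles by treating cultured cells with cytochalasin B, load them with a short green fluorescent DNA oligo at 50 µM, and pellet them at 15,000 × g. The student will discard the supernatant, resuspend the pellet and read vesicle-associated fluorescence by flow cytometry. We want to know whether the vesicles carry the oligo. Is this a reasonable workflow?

Yes, keep the pelleting step. Cleanup does cause trouble when a small HepG2 extracellular vesicle prep, around 15 µg, is loaded by freeze-thaw or sonication and then ultracentrifuged, which removes nearly all oligo signal on capture beads. Yours are cytochalasin-B-induced vesicles, loaded at 50 µM and collected at only 15,000 × g, and under those conditions they keep a clear signal. Have the student load, pellet and resuspend as planned, then read the sample alongside unloaded vesicles and an oligo-only control.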